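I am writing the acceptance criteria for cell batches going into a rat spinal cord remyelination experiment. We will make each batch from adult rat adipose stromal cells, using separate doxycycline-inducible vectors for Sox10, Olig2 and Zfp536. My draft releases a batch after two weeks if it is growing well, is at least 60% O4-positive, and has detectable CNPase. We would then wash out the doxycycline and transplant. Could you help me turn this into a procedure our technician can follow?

Your draft could release a batch in which only Sox10 is working. That factor alone gives dividing, O4-positive cells from rat adipose stroma, but they are flat, vacuolated and unbranched. CNPase adds no protection, because the starting cells already express it. Base release on cell shape together with myelin-associated glycoprotein (MAG).

1. Seed test coverslips from every batch, along with vector-only and Sox10-only cells from the same preparation. Sox10-only cultures contain a few MAG-positive cells, so finding an occasional one is not enough.

2. Grow everything in Neurobasal plus B27 containing 1 μg/ml doxycycline, 20 ng/ml each of EGF and bFGF, and 10 ng/ml each of PDGF-AA and d-biotin.

3. Allow at least three to four weeks before any scoring. Only scattered branched cells are expected by then, so schedule release around week six, when colonies are prominent.

4. Stain for MAG, O4 and nuclei. On coded coverslips, count cells that are small, branched and MAG-positive, and divide by total nuclei. Enter O4 on the form as supporting evidence only.

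5. Require a clear excess over both controls. Do not carry the 60% figure across. Set your numerical limit from pilot batches that you also test on axons.

6. Measure Mbp and Mog by qPCR. The three factors together induce both strongly, so require levels well above the Sox10-only culture. Mere detection is insufficient because untreated cells make a little of each.

7. Confirm axon ensheathment in neuron co-culture, with doxycycline present. MAG is a likely sign of conversion, but it may instead report high transgene activity, and staining does not demonstrate function.

8. Remove the washout. Even three-factor cultures lose their phenotype when doxycycline is withdrawn, so arrange continued dosing of the recipients in your animal protocol.

Release batches that pass the count, the qPCR and the co-culture, and hold back any that offer only good growth and O4.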